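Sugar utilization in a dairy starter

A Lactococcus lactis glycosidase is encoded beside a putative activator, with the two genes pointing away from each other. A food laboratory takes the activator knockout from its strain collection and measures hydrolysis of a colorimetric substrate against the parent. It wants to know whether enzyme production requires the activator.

Establish what was deleted before comparing rates. A knockout that clips the glycosidase gene loses activity even if no regulation exists, just as the E. coli Keio yqhC deletion disables neighboring yqhD.

Use the construction primers to position the homology arms on the parent chromosome, or sequence both junctions. Check the intervening DNA against current annotation on both strands. If it includes target coding or control sequence, the strain cannot answer the question. Replace it with a sequence-confirmed deletion internal to the activator gene, leaving the intergenic region untouched, and assay that strain.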